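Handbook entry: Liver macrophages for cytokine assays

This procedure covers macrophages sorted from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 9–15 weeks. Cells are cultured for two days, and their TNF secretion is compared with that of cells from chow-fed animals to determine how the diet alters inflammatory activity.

1. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to all buffers after EGTA. These livers probably harbor gut bacteria, which aseptic technique cannot exclude.
2. Maintain antibiotics in culture, because bacteria may persist.
3. Treat controls identically, because these doses are borrowed from stellate cell work.
4. Watch pilot diet, chow and buffer-only wells daily. Diet-only contamination implicates the tissue.
5. Co-stain for desmin, CD45 and F4/80. Fragile, green-autofluorescent cells packed with droplets may be stellate cells, even in fibrotic liver.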